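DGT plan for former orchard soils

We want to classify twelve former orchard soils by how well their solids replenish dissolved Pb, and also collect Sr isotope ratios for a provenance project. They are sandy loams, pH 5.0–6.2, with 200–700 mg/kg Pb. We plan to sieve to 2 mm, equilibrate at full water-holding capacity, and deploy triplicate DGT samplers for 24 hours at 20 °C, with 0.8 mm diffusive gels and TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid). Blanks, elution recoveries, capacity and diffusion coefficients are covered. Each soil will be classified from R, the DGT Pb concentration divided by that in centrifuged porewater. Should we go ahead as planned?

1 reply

R measures resupply only if the sampler removes Pb while leaving the soil otherwise much as it was. Full water-holding capacity could encourage reduction of manganese oxides that carry Pb, but that should be modest in sieved sandy loams over a short equilibration. Centrifuged porewater includes colloidal and organically bound Pb that diffuses slowly, which lowers R somewhat, but that is a familiar limit of the measurement. Competition from calcium could restrict uptake, though your capacity work should cover that.

What concerns me is what the binding layer gives back. Di(2-ethylhexyl)phosphoric acid is a cation exchanger, and in its acid form it releases protons as it takes up metals, including abundant calcium. Those protons can cross the gel quickly. With 1 mM calcium in porewater, several micromoles per square centimetre could reach the resin in a day. Even if only part exchanges, the acid released is comparable to what would shift the first millimetre of a weakly buffered sandy loam by a sizeable fraction of a pH unit.

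That millimetre is where your Pb comes from. At pH 5.0 to 6.2, Pb sorption weakens steeply with acidification, and half a unit could raise dissolved Pb severalfold. The sampler would collect Pb it had itself mobilised, while the denominator came from undisturbed porewater. R would be inflated most in the least buffered soils, so the ranking could change, even with every value plausibly below one. Blanks, recoveries and calibration in stirred solution would not reveal this, because they contain no soil to dissolve Pb from.

I wouldn't classify the soils from TK100. Acidification is a risk whose size I can't establish from here, but I think it is likely enough to matter. Deploy standard Chelex samplers on separate portions of the same pastes and calculate R from those. Keep TK100 for the Sr isotope ratios, which should be much less sensitive, since mild acidification would mostly release more of the same exchangeable pool.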